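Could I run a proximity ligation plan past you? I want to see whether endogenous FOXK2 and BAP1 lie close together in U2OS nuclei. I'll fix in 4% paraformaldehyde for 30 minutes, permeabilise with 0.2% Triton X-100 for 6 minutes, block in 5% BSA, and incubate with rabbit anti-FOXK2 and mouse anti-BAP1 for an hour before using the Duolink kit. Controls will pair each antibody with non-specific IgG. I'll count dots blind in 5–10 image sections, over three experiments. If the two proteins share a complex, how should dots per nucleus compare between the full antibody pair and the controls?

A proximity ligation dot forms when two antibody-bound probes lie within roughly 40 nm, allowing a DNA circle to be ligated and amplified. Two proteins in one complex should comfortably meet that requirement. Rabbit and mouse primaries suit the species-specific probes, and the proposed fixation and Triton treatment are ordinary conditions for retaining nuclear proteins while admitting antibodies. Crosslinking may mask some epitopes, but that would usually reduce the count without removing the difference.

One concern is that the FOXK2 antibody might recognise another nuclear protein near BAP1, which the IgG controls would not reveal. To account for the signal, that protein would have to be both efficiently recognised and frequently close to BAP1. Scattered weak binding is unlikely to satisfy both conditions. The relative FOXK1 is the most credible candidate, since it also associates with BAP1, but it matters only if the antibody recognises a shared epitope, and nothing given suggests that. Even then, it would add dots to the full pair and leave the direction of the comparison unchanged. Checking the immunogen sequence, or showing fewer dots after FOXK2 knockdown, would secure the attribution.

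Chance encounters in a crowded nucleus can also produce dots. These contribute some background, but a shared complex holds the partners together and should add signal above it. This is why the assay supports proximity without proving direct contact.

If FOXK2 and BAP1 share a complex, the full antibody pair should give clearly more dots per nucleus than either IgG pairing, probably severalfold or more. As a rough guide, controls should show zero to a few dots per nucleus and the full pair several to tens, depending on antibody efficiency and the depth imaged. Only a fraction of complexes will be detected, so the counts are relative. The plan is suitable as described, and that pattern would support close association of the endogenous proteins in U2OS nuclei.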